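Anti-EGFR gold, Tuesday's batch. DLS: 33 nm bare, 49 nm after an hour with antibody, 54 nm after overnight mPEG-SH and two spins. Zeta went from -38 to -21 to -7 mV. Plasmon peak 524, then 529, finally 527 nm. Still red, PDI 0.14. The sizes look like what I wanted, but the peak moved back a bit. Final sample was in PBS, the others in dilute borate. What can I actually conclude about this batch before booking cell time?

You have a coated, well dispersed batch that tolerates PBS, but it may have little antibody left. If the antibody was simply adsorbed, excess mPEG-SH overnight can displace it, and PEG alone could give your final size and zeta. This loss varies between labs, so check your batch.

The 2 nm blue shift isn't a sign of aggregation. It could reflect antibody loss, measurement variation, or loss of small clusters during washing. PBS also reduces the zeta magnitude by itself, so remeasure in borate for a fair comparison.

Before booking cells, spot recombinant EGFR, anti-species IgG and BSA on nitrocellulose, block, and add your particles, running PEG-only gold alongside. If EGFR turns red specifically, go ahead, including PEG-only and free-antibody competition controls on cells. Anti-IgG signal alone suggests inactive or masked antibody, provided free antibody recognizes your EGFR spot. If neither develops, remake with antibody first coupled to a sulfur-terminated linker such as OPSS-PEG-SVA, which anchors it to the gold. Without a linker, try shortening PEGylation to 30 to 60 minutes with less PEG, then retest.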